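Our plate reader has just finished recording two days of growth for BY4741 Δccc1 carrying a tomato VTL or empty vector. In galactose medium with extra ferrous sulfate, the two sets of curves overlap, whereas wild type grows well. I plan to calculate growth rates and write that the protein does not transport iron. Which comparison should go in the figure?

That sentence could mislabel a working transporter. Plant VTLs that rescue Δccc1 in DY150, a W303 derivative, can appear inactive in BY4741, and precise growth rates cannot reveal what another host would do.

Rebuild the experiment in DY150 Δccc1 before making the figure. Include empty vector, Arabidopsis VIT1 and the matching wild type, choose an iron concentration that separates these controls in liquid, and compare the tomato construct with empty vector. Evidence for the background effect is sparse, so this repeat is your check. Until then, your overlapping curves are inconclusive.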